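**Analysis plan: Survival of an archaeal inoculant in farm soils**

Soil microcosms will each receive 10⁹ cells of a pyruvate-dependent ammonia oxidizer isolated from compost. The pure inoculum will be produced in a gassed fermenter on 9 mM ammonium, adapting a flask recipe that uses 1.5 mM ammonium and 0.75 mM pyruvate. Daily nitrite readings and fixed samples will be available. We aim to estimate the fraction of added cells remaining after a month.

Nitrite records how much ammonia has been oxidized, and it reflects cell number only while the cells are dividing. Division in these organisms depends on pyruvate, which is steadily expended on peroxide removal. Oxidation can outlast that supply. A dose calculated from nitrite would then contain fewer cells than intended, and we would mistake the missing cells for deaths in the soil.

**Medium.** The fermenter will receive at least 4.5 mM pyruvate, plus 0.5 mol for each further mole of ammonium. We will test for bacterial contamination before inoculating soil, as the enriched medium invites it.

**Calibration.** Yield will be the early increment in cells per milliliter divided by the corresponding increment in nitrite. The *Nitrososphaera viennensis* range of about 3–3.5 × 10⁷ per mM will serve only as a plausibility check.

**Monitoring.** Cell measurements will continue to the last day. Between counts, we will use a fluorometric assay of extracted DNA standardized against qPCR. If density stalls while nitrite advances, we will immediately audit the additions, restore the pyruvate proportion and count again to establish that growth has resumed.

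**Dose.** Culture volume per microcosm will equal 10⁹ divided by the product of counted density and recovery after washing. For an undersupplied batch lacking a final count, we will substitute the latest measured density and flag the resulting survival estimates.

**Fermenter controls.** Gassing will start at 0.5% CO2 and pH 7.5, because both unsupplemented air and excess CO2 can impair performance. Any continuous production will require a new yield for each dilution rate, and a new rate if the feed is strengthened. Afterward, the drained and rinsed vessel will be refilled with sterile medium. Rapid nitrite formation will indicate wall growth, which obscures washout and disqualifies kinetic estimates.

**Limitations.** Support for the pyruvate proportion is sparse and comes from another species, so late counts will be our test of its adequacy. We will not extend it to the microcosms, where other organisms can remove peroxide.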